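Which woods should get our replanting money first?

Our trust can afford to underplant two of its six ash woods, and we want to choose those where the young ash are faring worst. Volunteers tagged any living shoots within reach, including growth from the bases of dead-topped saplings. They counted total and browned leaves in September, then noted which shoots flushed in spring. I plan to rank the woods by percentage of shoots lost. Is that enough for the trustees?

That ranking could put your most damaged woods last in the queue. Dead-topped saplings often offer only vigorous collar sprouts, which can brown and die much less than ordinary shoots, making failing trees look sound.

List shoots with over 20 leaves separately, confirming where they grew. Rank on losses among the remaining shoots, and show crown dieback and the share of saplings with only sprouts beside each figure. This sprout effect has only modest field support, so compare the two groups within each wood and check the cutoff before committing money.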